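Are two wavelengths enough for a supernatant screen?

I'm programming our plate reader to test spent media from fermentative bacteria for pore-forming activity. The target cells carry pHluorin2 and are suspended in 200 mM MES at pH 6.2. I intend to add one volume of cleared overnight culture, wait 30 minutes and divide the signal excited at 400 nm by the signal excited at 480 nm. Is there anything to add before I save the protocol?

Add 440 nm, and adjust your samples to pH 6.2 with NaOH beforehand. Even that much MES may not stop sour, lactate-laden medium from dimming the sensor and flattening its two peaks. You would still get ratios, but they could be falsely positive or falsely negative.

In every well, F400 − 2×F440 + F480 must exceed zero, showing that the dip between the peaks survives. Otherwise, discard the value, check the pH and measure again. Nobody has established how widespread the effect is, so run excitation scans with a control supernatant before and after adjustment.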